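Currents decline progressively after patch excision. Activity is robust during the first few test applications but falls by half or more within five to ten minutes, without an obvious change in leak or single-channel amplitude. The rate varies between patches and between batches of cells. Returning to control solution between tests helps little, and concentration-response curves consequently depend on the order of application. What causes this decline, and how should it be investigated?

This is most likely rundown from losing cytoplasmic support, with PIP2 depletion the best first guess. Dephosphorylation, oxidation and loss of a partner such as calmodulin come next, depending on the channel. Stable unitary amplitude and leak point to fewer active channels or lower open probability, although slowly reversing desensitization can look the same.

First separate time from use. Apply a brief reference stimulus just after excision, then stimulate some patches every minute and leave others untouched until ten minutes. Equal loss indicates rundown, whereas greater loss with stimulation implicates desensitization or calcium entry. In that case, shorten the applications and, if the channel allows, use calcium-free solutions with 5 mM EGTA. Also watch for rounded openings or slowing responses, which suggest a vesicle is forming.

For rundown, use inside-out patches and try 10 to 50 µM diC8-PIP2 on the cytoplasmic face. Recovery suggests lipid loss, particularly if polylysine hastens the decline. Separately, try 2 mM fresh MgATP, which supports both lipid and protein kinases. If ATP works but PIP2 doesn't, pursue phosphorylation with the relevant kinase. Rescue by 1 to 2 mM DTT points to oxidation, while recovery on pushing the patch back into a cell, practical with oocytes, suggests a lost cytosolic factor. Test prevention as well as rescue, since some loss becomes irreversible, and interleave untreated patches from the same batch.

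A magnesium-free bath often slows rundown, as does a mixture of 5 mM fluoride, 0.1 mM vanadate and 10 mM pyrophosphate. Check that additives don't themselves shift your curve, and remember that fluoride and pyrophosphate precipitate calcium.

If the loss follows calcium exposure and these rescues fail, compare equal washes in EGTA and in 10 mM CDTA, a stronger chelator, on one inside-out patch, leaving out magnesium and agonist. Inactivated human TRPM2 appears to hold calcium too tightly for an ordinary EGTA wash and can partly recover in CDTA, though whether this helps other channels is unknown.

Meanwhile, bracket each test with a reference concentration, normalize to the interpolated reference, and randomize the order. Set a cutoff beforehand, such as 30% loss, because bracketing cannot correct a changing EC50. If nothing stabilizes the current, pool two or three concentrations per patch or move to perforated-patch recording.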